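What else is on the scales? A chemist who adds calcium to a mild seaweed extract can dry the precipitate, weigh it and call it alginate. Yet other substances come down too, and the yield may be greatly exaggerated.

A biologist closing calipers around a small tumour in a mouse's cheek also grips muscle. The starting size is inflated, so later growth looks like a smaller multiple than it is. Both instruments faithfully measure more than was intended.

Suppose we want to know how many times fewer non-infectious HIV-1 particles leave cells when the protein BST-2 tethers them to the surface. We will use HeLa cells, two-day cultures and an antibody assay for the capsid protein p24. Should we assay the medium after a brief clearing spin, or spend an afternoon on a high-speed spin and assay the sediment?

The quicker route lets a total stand for one ingredient, and extras matter most where that ingredient is rarest. Particles correspond to the alginate or tumour, and loose p24 to the other solids or muscle. Loose protein probably keeps escaping while particles are held, making BST-2 seem feebler than it is.

Unlike muscle around a living tumour, this extra is easily separated, so spend the afternoon. Most p24 in the restricted medium may not sediment, and a 5–8-fold difference there, best read as a probable minimum, can be roughly 20–40-fold in particles. Experience differs among laboratories, so test your own cultures. Spin equal volumes at 23,000 g for three hours, check that sediment and liquid together account for the starting p24, and compare sediments, allowing for how much the cells made.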